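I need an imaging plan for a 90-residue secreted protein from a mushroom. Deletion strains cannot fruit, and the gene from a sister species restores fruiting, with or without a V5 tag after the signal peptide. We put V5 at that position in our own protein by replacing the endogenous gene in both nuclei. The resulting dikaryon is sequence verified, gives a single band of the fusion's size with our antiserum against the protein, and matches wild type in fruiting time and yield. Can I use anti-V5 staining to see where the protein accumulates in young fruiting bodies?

Yes, go ahead with ordinary immunofluorescence. Borrowing a tag design is risky when the only evidence for it comes from an ortholog, because the same insertion can leave one small protein active and disable another. Your strain supplies its own evidence. The fusion is its only source of the protein, stays intact and supports normal fruiting. You have no need for alternative constructs or a surrogate.

1. Grow the tagged dikaryon and its untagged parent together. Collect young fruiting bodies at matched stages from at least three independent cultures.
2. Fix small pieces in 4% formaldehyde in buffered saline, using a brief vacuum to help the fixative penetrate. Wash, embed and section both strains in the same way.
3. Block the sections for an hour in 3% bovine serum albumin. Try a few dilutions of anti-V5 around the supplier's recommendation, incubating overnight at 4 °C.
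4. Wash three times, apply a fluorescent secondary antibody for an hour in the dark, and wash again. Counterstain the walls with calcofluor white and mount.
5. Include the untagged parent to reveal nonspecific staining, a section without primary antibody to check the secondary, and an unstained section to measure autofluorescence.
6. Choose confocal settings that avoid saturation in the brightest sample, and hold them constant. Acquire the channels sequentially, covering the outer layers, cap and stem.
7. Measure signal above background in each region, and draw intensity profiles across hyphae to compare V5 with the wall stain. Treat each culture as one replicate.
8. If you need to distinguish wall from plasma membrane, follow up with fractionation or immunogold labeling, since they lie too close together for standard confocal imaging to separate reliably.

Present the fruiting data and the blot alongside the images so that readers can see you located a functional protein.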